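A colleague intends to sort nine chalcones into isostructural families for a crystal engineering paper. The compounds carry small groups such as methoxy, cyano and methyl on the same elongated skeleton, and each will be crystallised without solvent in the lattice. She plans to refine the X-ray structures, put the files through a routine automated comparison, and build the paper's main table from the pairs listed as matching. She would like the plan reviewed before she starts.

Most people would begin with Mercury's default Crystal Packing Similarity search and group every pair that scores 15 out of 15. For very anisotropic molecules, all 15 can belong to one double layer, so crystals with different stacking can earn a perfect score. Substituting XPac leaves another gap, because alternate molecules can repeat in three dimensions and give a 3-D match even when those between them differ. How frequently either happens is unsettled. The main revision is that she should look at the extent of every match she tabulates.

1. She should run XPac with default settings on equivalent core atoms, and verify that each 3-D match accounts for all molecules.
2. In Mercury, she should permit molecular differences and compare 20 molecules, with a 20% distance tolerance and a 20° angle tolerance.
3. She should view each overlay to establish that it passes beyond a double layer, repeating with 30 molecules where it does not. Such clusters can overwhelm a desktop computer if the molecules are large.
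4. She should examine marginal matches and near misses, since poor cutoffs in either program can produce both. Cells should be compared in a common setting and any doubled axis followed up.
5. To test an existing 15-molecule match, she should run 15, 20 and 30 at unchanged tolerances, beside a known isostructural pair. A match that becomes incomplete could reflect either packing or tolerances, so she must view the unmatched molecules. Clear differences mean rejection, while near misses merit slightly looser limits and reassessment.

The programs broadly agree on chalcones of this type when 20 molecules are overlaid. Their combination has no demonstrated advantage in false-match rate, and even 30 molecules may not always be enough.

A pair belongs in one family when XPac includes everything and a complete overlay visibly superimposes outside the double layer. She should tabulate its atoms, tolerances, matched count and root-mean-square deviation, and list clearly partial matches as shared layers or subsets.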